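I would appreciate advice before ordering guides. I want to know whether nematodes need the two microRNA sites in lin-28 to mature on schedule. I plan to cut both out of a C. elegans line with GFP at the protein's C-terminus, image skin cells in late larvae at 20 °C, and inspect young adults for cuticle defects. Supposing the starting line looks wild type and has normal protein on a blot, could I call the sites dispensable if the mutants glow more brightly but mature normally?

No. This deletion retards untagged worms, while those with C-terminal GFP appear normal despite a severalfold gain in late fluorescence. Neither the parent's appearance nor its blot exposes the problem. Its net LIN-28 activity is slightly reduced, with a partly handicapped protein the leading explanation and too little protein in key cells or stages the runner-up.

Order enough reagents to make the identical deletion in wild type too. Grow both mutants and both parents at 20 °C and score their cuticles blind. Express skin fluorescence as the ratio of tagged mutant to tagged parent in equivalent cells and stages, and verify by RT-qPCR that mRNA rises comparably in each background.

Measure let-7 in the parents as well. LIN-28 represses it directly, so even a modest increase points to lost activity. Do not try to clear the tag by also removing a parallel repressor, because that severe combination affects both backgrounds equally.

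Report expression from the GFP animals, and base your verdict on the sites on the untagged ones.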